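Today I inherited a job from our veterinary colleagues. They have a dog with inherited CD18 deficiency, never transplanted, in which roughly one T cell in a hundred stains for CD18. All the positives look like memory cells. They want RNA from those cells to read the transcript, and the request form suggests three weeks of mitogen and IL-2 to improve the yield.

Yield of which cells, though? In people with this defect, revertant memory cells can fail to divide with PHA or CD3/CD28 while deficient cells grow normally. A hundredfold expansion would turn my 1% into 0.01%, and sorting first wouldn't make them divide. I'll sort positives and negatives from fresh blood directly into lysis buffer and use a low-input RNA method. The human evidence is thin and dogs may differ, so I'll check spare cells with a division dye and counts, but the RNA won't depend on anything growing.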